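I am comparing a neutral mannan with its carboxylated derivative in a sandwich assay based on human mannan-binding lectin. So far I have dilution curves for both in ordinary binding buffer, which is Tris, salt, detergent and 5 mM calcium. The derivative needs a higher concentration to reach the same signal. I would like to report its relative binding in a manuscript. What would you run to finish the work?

I would repeat both curves at 5, 30 and 100 mM calcium. Your usual buffer can exaggerate the derivative's disadvantage, and having far more calcium than carboxylate does not prevent this. The higher levels can win back some of its signal, although you should expect a shortfall to persist.

Carry each calcium concentration through capture, washes and detection. Include matching blanks, verify that excess EDTA eliminates binding, and dilute until neither polymer saturates. In every buffer, take the derivative concentration over the native concentration at the same blank-corrected signal. If this ratio shrinks while the native curve holds still, the buffer caused part of your gap. Base the manuscript's main comparison on the lowest level where the ratio flattens, testing more levels if necessary, and publish the full series.

Evidence on the mechanism is thin, so also try 5 mM calcium with 75 mM additional NaCl. If that works as well as 30 mM calcium, general charge screening is likely. For conclusions about the body, measure near 1.2 mM free calcium too.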